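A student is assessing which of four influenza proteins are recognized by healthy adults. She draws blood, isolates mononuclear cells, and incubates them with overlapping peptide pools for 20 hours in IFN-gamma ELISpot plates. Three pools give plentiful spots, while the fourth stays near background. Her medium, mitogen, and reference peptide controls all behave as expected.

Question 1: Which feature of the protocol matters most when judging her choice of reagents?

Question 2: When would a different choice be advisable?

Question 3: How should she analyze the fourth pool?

Answer 1: The cells are isolated and stimulated for only 20 hours, conditions in which peptides work well.

Answer 2: Recombinant protein is advisable for week-long whole blood cultures, where proteases probably destroy peptides too early. Evidence for that is preliminary and mixed across labs, so check it there by comparing both forms of a known antigen overnight and at seven days.

Answer 3: She should subtract background and apply her usual positivity threshold, as for the other pools. She can report little or no detectable effector response, with no need to change reagents.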